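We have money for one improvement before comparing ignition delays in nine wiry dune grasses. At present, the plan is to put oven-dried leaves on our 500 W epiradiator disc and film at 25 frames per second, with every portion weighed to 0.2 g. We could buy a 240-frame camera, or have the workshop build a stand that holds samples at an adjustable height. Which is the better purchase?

Uneven sample size would be many people's first worry, but you are weighing every portion.

Your options either divide an interval more finely or let you lengthen it. Finer division helps only if the interval has a well-defined beginning. When a strong stimulus produces its response while the sample is still arriving, extra resolution just records the arrival in more detail.

A pinch of wiry leaves lands over a short stretch of time, and the first blades to touch can catch before the last have settled. The new camera would probably give you nine overlapping values near zero, and real species differences would go unseen.

Have the stand built. Contact with a 500 W disc can ignite fine grass instantly, so the heating has to come down. Ask for a platform of 2-mm wire mesh, start it about 1 cm above the disc, and look for 370–400 °C with a thermocouple. Delays should then be about 1–4 s, or 25–100 frames on your existing camera. Rigs vary, so check that your finest grass gives a clear wait and your coarsest still flames before you clamp the height.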